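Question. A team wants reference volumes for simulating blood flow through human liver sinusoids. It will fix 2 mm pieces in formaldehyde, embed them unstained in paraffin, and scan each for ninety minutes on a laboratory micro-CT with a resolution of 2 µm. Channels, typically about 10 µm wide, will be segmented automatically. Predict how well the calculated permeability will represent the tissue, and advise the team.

Model answer. Resolution is the usual concern, but 2 µm is ample for channels five times that width.

Segmentation also requires a pore to differ measurably from the solid around it. Impregnating a porous object reduces that difference, and noise may then decide where boundaries are drawn. Protein exceeds wax in density by roughly 0.45 g/cm³, against 1.35 for air, which probably contributes to poor liver images. Missed connections would lower the calculated permeability, while noise mistaken for pores could raise it.

Failure isn't certain, because some laboratories obtain cellular detail in paraffin while others struggle. The team should first try narrow cores with long scans, drift correction and phase retrieval, verifying the channels against stained sections of the same cores.

If contrast remains inadequate, fixed tissue should be acidified, washed free of salts, dehydrated in ethanol, snap-frozen and lyophilised. Limited evidence indicates that dry, unstained liver shows its sinusoids and can afterwards be embedded for H&E and immunostaining. Architecture is largely retained, but lengths may fall by a third. Since permeability depends strongly on channel width, the team must measure shrinkage, exclude cracks and validate dimensions before quoting absolute values.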